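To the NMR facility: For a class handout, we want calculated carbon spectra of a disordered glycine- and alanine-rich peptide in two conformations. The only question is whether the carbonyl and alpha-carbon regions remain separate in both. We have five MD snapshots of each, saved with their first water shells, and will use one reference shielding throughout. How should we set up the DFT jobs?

An imperfect reference is what people generally fret over, but a single reference moves both regions equally. More interesting is your use of a few stills of a restless solvent. Each perturbs the result differently, which matters whenever the difference sought is about as small as the perturbations. Explicit waters can thereby hide most differences between conformations for a given nucleus. Reports conflict, so check that if a later exercise asks students to tell the conformers apart.

Your question concerns a far larger gap. Peptide carbonyls lie near 170–180 ppm and alpha carbons near 40–65 ppm. Water placement may well move individual carbon shifts by a few ppm, but cannot close a gap of about 100 ppm.

Go ahead with the ordinary setup. Keep the shells as saved, add a water continuum, and calculate GIAO shieldings at a level such as ωB97X-D3/cc-pVDZ. Convert them with your common reference and plot the two regions for each conformation.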